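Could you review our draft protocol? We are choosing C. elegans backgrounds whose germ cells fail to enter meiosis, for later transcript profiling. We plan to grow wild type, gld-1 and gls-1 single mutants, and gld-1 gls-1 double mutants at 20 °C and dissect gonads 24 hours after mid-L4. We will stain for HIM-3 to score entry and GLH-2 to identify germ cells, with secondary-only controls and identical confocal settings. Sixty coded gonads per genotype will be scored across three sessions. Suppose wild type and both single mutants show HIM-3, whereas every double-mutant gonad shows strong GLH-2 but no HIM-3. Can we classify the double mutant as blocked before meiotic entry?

I need to decide whether missing HIM-3 can only mean missing meiotic entry. Strong GLH-2 shows that germ cells are present and accessible to antibody, so germline loss and wholesale staining failure are poor explanations. The positive genotypes show that the HIM-3 antibody works, and sixty coded gonads across three sessions make chance or scoring bias implausible.

Could the cells have entered meiosis and then left? Female germ cells lacking GLD-1 do return to mitosis, but continuing entry should leave a HIM-3-positive zone, as in the single mutant. Reversion alone is therefore a weak explanation for a completely negative gonad.

HIM-3 reports entry well in normal germlines because its accumulation is coupled to the rest of the meiotic programme. That coupling depends heavily on post-transcriptional control, which is exactly what these mutations disturb. GLD-1 is a translational regulator, and GLS-1 works with the cytoplasmic poly(A) polymerase GLD-4. If they redundantly support HIM-3 accumulation, directly or indirectly, each single mutant would stain and the double would not, even if its cells began meiosis. I don't know that they do, but this predicts precisely the proposed result, and GLH-2 cannot distinguish it from an entry block.

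The genetics doesn't settle it for me either. The classic entry defect requires disabling both the GLD-1 and GLD-2 branches, and this double mutant retains GLD-2. Entry remains quite plausible, and profiling early meiotic cells as premeiotic ones would undermine the whole comparison.

I would not classify the double mutant on these stains, because the risk of mistaking marker loss for an entry block is substantial. I would first stain all four genotypes for SUN-1 phosphorylated at serine 8, with DAPI, looking for a zone of positive nuclear envelopes and clustered chromosomes, distinct from scattered mitotic figures. Finding that zone would indicate entry despite absent HIM-3, whereas its absence, with proliferative nuclei throughout, would support a block.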